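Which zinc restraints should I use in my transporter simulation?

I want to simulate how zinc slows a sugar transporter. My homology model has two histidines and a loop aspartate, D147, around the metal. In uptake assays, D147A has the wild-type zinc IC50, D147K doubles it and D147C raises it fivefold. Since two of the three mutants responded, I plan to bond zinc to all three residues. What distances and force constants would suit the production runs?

Hold off on bonding D147. The alanine result says inhibition doesn't need that side chain, and the other two mutants can't overrule it. Lysine can act from a distance, cysteine can make a contact of its own, and an IC50 isn't a binding constant. If the loop is misplaced, your restraint will build that error into every trajectory.

First confirm that D147A has adequate surface expression and activity. Then look for other water-accessible candidates in models of each conformation and mutate them to alanine. Titrate from submicromolar to millimolar zinc beside wild type and a mutant missing an essential ligand, which reveals background inhibition. Above all, look for a zinc-bound structure, even of a close relative, and measure each candidate's distance to the metal.

Run your first simulations without imposed zinc bonds, remembering that even a stable pose doesn't prove coordination.

Labs have had mixed results here, and some sites survive losing a ligand, so use these checks to judge D147 in your own protein. Choose restraints afterwards.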